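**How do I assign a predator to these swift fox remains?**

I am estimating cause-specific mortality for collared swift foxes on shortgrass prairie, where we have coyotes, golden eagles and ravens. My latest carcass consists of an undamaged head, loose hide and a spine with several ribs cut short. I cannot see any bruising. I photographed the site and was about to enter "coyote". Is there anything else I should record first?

Look inside that head before you skin it. A fox seized by an eagle may bite back, and the feathers can remain long after the fatal wounds have been eaten. Note whether the jaws are shut, then search the teeth, cheeks, tongue and throat. Photograph any feathers, lift them out with clean forceps and keep them dry, separate from those on the ground. Get them identified, because a meal or a raven could also account for them.

Next, swab any wound edges for DNA and skin the nape and shoulders, checking under the loose hide. Talon punctures that bled mean an eagle kill, whereas paired canine holes with crushing suggest a mammal. Eagles can leave the skull undamaged and sever ribs while feeding, so nothing you describe establishes a coyote.

Enter "probable eagle" for eagle feathers in the mouth with no sign of another killer, and "undetermined" for feeding damage alone. An empty mouth rules nothing out. This approach rests on limited Arctic fox evidence, so compare your verdict with any tracks in your photographs.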